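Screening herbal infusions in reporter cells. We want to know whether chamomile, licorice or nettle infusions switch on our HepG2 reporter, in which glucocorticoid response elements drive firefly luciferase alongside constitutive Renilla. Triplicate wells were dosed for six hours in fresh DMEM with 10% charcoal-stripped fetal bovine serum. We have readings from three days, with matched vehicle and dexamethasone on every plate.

1. Identify the receptor being measured, because that decides whether DMEM is a concern. With aryl hydrocarbon receptor (AhR) reporters, even dark-stored DMEM can lift background a few hundredfold, and fetal serum suppresses it unevenly. Short AhR exposures are therefore better done in phosphate-buffered saline or pure adult human serum, which can rank agonists differently. This construct reports the glucocorticoid receptor, so that problem does not apply. Keep the data obtained in medium, since saline would only deprive and loosen the cells.
2. Divide firefly by Renilla in every well to allow for differences in cell number. Look into any sharp fall in Renilla, because toxicity can inflate the ratio.
3. Divide each ratio by its plate's mean vehicle ratio. This gives fold induction under matching conditions.
4. Confirm that dexamethasone responded clearly, so that a negative infusion means something.
5. Average the triplicates within each day, then report the mean and spread across days, because days are the independent repeats.
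6. Follow up consistent increases with a dilution series to establish dose dependence.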